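How much does a viability count tell me? I have been reading that B16F10 melanoma cells blacken when crowded and then make poorer tumours in mice, although nearly all are alive. They probably become more mature and slower growing. Evidently an injection delivers the state acquired in the dish along with the cells.

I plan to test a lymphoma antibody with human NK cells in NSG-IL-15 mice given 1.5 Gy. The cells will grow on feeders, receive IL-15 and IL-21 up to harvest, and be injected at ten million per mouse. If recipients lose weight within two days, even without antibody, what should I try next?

I too would be judging cells by number while overlooking conditioning that travels with them. Cytokines are my version of crowding, except that my cells would probably be too active. Straight from expansion, they can cause acute weight loss that varies by donor. Simply injecting fewer might sacrifice the antitumour effect.

I needn't discard the culture, as one would blackened melanoma. Washing it and withholding all cytokines for the last two to four days can prevent the loss while retaining engraftment and antibody-dependent activity. I'll grow spare cells, rest them for two days and recount. Since other labs' experience is mixed, I'll compare daily weights after rested cells, unrested cells and irradiation alone.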